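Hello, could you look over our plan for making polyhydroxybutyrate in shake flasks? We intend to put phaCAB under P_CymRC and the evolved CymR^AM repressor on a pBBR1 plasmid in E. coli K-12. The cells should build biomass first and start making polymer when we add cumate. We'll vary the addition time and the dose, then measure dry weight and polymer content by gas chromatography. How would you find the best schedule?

Your schedule depends on little synthesis happening before addition, so I would start with the cassette. The S110G and A171V changes in CymR^AM increase leak and leave a narrow window for dosing. Polymer could accumulate during your growth phase, blurring the differences between addition times.

First, change residue 110 back to serine and residue 171 back to alanine. Retain the engineered promoter and codon-optimized repressor gene. This gives more gradual induction and a lower baseline than either the evolved or the canonical circuit.

Next, compare evolved and reverted GFP versions in triplicate, using ethanol alone and 2.5 to 200 µM cumate at matched ethanol volumes. Divide blank-corrected fluorescence by blank-corrected OD600, and adopt the revertant if it is quieter and induces sufficiently.

Some expression will remain, and enzymes invisible on a blot can still make product. Your host has no native phaCAB, so measure polymer in uninduced flasks against an empty-circuit control.

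Once that background is acceptable, cross three addition times with low, middle and high doses, and pick the combination giving the most polymer per liter.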